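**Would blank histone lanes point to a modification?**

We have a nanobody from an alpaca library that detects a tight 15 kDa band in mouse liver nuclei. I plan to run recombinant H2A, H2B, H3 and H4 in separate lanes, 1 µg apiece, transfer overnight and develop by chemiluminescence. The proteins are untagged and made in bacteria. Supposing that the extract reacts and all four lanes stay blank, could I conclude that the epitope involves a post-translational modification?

**Best answer**

Your test lanes differ from your extract in another way too, because each protein has been taken from its usual company. Where adjoining structure provides contacts or holds a shape, the isolated part binds poorly and a real target gets dismissed. In yeast two-hybrid work, cutting off a protein's membrane anchor can erase a true interaction, possibly because that region positions the partners.

What you would be leaving out is the neighbouring histone. Four blanks could therefore send you after a modification that doesn't exist.

One clean band on a denaturing gel needn't mean one polypeptide. A nanobody can give such a band while recognising only H2A–H2B dimers, probably because the two overlap and pair up again on the membrane. This rests on one nanobody, so its frequency is unknown.

Add equimolar H2A plus H2B, H3 plus H4, and all four to that first gel, keeping each histone's amount unchanged. If only a pair reacts, blot each member, overlay with the other or with buffer, wash and probe. Signal should require the partner. Confirm by ELISA on singles, dimers, tetramers and nucleosomes, and prioritise modifications once the complexes also fail.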